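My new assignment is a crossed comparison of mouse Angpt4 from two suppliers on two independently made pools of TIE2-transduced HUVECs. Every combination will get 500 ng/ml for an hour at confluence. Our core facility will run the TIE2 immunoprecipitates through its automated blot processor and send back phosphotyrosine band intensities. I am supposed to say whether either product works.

Low intensities alone won't tell me that. Working mouse Angpt4 blots relatively weakly in these cells while still activating TIE2 at their junctions, so I could wrongly reject both products.

I need coverslips for every combination, plus untreated and ANGPT1 controls, stained for phospho-Tyr992 and total TIE2. Across repeats, I'll pick cells randomly on the confocal, outline a few hundred junctions per condition, and divide phosphorylated signal by total. Any product that lifts this ratio above untreated cells gets reported as working, whatever the facility's numbers are.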